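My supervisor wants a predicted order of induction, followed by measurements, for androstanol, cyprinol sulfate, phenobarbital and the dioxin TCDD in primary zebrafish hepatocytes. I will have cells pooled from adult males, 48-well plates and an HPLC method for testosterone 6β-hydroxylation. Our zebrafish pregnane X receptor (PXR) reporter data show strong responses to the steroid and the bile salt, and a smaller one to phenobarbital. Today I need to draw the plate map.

I'll borrow concentrations from the reporter, but its ranking may not survive in liver cells. My tentative prediction is TCDD first, then phenobarbital at about twice androstanol's activity, with cyprinol sulfate near baseline. Phenobarbital stays in even though fish have no constitutive androstane receptor. The evidence is slim, so everything gets a full curve.

I'll center TCDD on 0.15 nM, androstanol on 20 μM and cyprinol sulfate on its reporter midpoint. Phenobarbital must reach about 3 mM, because stopping at 100 μM would hide most of its effect. Exposure will last 48 hours, with vehicle and viability wells.

I'll fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), for concentration C and Hill slope n, then compare half-maximal concentrations (EC50) and maxima separately between assays. Parallel ethoxyresorufin O-deethylase measurements will point to the aryl hydrocarbon receptor if TCDD induces both activities with matching potency.

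Should the steroid or bile salt disappoint, I'll measure what is left in the medium, since rapid hepatocyte clearance is possible but unconfirmed.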